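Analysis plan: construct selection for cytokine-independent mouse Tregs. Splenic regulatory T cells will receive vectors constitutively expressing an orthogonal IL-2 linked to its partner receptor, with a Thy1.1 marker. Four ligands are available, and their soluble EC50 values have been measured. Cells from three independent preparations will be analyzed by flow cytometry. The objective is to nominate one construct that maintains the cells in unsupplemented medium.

Candidates. All four ligands will be crossed with two glycine-serine and two CD25-derived linkers spanning the modeled gap. Soluble EC50 will exclude none, because tethering can turn a weak agonist into the best performer and leave a strong one near baseline. Results will not be averaged across linkers, whose effects depend on the ligand.

Primary endpoint. Within each preparation, enrichment equals the Thy1.1-positive fraction on day five of withdrawal divided by the fraction on day one. The most enriched construct will advance if Bcl-2 and dye dilution agree. One positive phospho-STAT5 measurement will not qualify it.

Secondary endpoints. Phospho-STAT5 will be compared with starved and fed controls at 15–18 hours after transduction and on day three. Activation of marker-negative neighbors will disqualify a candidate. Failures will be examined for transgene RNA, Socs2, Cish, and surface versus total fusion protein.

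Interpretation. We provisionally expect an attenuated ligand to lead, though that expectation has limited support. The nominee must retain native cytokine responses and will need Treg-restricted expression.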